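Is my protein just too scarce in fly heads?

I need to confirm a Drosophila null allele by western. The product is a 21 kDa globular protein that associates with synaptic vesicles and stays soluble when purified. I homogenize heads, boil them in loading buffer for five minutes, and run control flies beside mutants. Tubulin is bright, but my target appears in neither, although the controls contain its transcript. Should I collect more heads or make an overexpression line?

First run the same amount of material with and without boiling. People associate heat-related signal loss with transporters and receptors, but it can also affect a small, soluble protein that merely associates with membranes. A faint band may vanish entirely, and bright tubulin shows only that tubulin survived.

Homogenize and sonicate both genotypes on ice with protease inhibitors. Mix with reducing Laemmli buffer and make two tubes from each. Put one in the 95 °C block for five minutes and leave its twin in the rack for 10–15 minutes, then load all four straight away. Include purified protein handled both ways if you have some.

Look for a band present in controls and missing from mutants, even if its apparent size is a little off. If it shows up only without heat, stop boiling this target. There is little evidence on how widespread the effect is, but checking yours costs one gel.

Should both versions stay blank, try unboiled head membranes and measure sensitivity with spiked extract. Overexpression would not tell you whether the native protein is present.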